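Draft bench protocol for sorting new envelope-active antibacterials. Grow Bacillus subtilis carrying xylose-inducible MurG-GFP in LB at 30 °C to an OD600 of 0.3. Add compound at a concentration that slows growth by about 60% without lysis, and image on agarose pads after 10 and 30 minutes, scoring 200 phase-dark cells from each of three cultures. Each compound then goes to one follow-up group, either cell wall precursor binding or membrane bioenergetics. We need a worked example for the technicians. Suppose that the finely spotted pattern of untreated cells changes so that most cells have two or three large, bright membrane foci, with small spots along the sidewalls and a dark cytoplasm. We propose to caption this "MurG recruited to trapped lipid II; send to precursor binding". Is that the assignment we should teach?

Let's ask what else could give us that picture. The fusion might aggregate through overexpression, but our untreated cells have the same induction and remain finely spotted. Oxygen shortage on a pad can rearrange membrane proteins, but controls mounted for the same time should show that too. We score phase-dark cells at a nonlytic dose, so dying debris is unlikely, and 200 cells from each of three cultures gives us a dependable pattern. We can accept that the compound moves MurG.

Now, does it have to trap lipid II to do so? MurG makes lipid II, so recruitment sounds natural, and the dark cytoplasm tells us that the protein is still on the membrane. But MurG attaches through a hydrophobic surface patch and favours fluid regions of the bilayer. Our treated cells may differ from the controls in membrane potential and lipid packing as well as in precursor availability. In B. subtilis, depolarization disturbs MreB and can gather fluid lipids into large patches, which could carry MurG with them. Local infolding of the membrane could also produce bright foci simply by putting more membrane in one place.

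Can our observations exclude those routes? A partly depolarized cell can stay phase-dark, grow slowly and retain small sidewall spots, and either mechanism could act within ten minutes. So the image is compatible with both follow-up groups, and since each compound goes to only one, the caption risks sending membrane-active compounds the wrong way.

We can be confident that this assignment should not be taught, even though some such compounds may really bind lipid II. We will caption it "MurG redistributed into membrane foci; mechanism unassigned" and measure membrane potential with DiSC3(5) at the same dose and times, using gramicidin and vancomycin as references. Prompt depolarization sends a compound to bioenergetics, while preserved potential sends it provisionally to precursor binding.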